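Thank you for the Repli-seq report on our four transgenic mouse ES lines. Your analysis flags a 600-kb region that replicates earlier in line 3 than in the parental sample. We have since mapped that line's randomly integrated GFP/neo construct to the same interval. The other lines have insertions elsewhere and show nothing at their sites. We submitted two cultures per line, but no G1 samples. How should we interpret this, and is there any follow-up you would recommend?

The most likely explanation is that the construct has advanced replication around its insertion site in line 3. The region was flagged before the insertion was mapped, which makes coincidence unlikely. Random integrants are often multicopy arrays with strong promoters, which can advance local timing. The effect depends on the site and copy number, so the other lines do not contradict this, particularly if their insertions lie in regions that are already early.

There are two alternatives to consider. Integration can duplicate or rearrange flanking DNA. Copy number largely cancels in an early/late Repli-seq ratio, so the lack of G1 samples does not undermine the result, but a rearrangement could itself alter timing. The founding cell might also have had an unusual timing state already. Agreement between your two cultures shows reproducibility, but both represent one integration event.

We would suggest the following, in order:

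- Check that each culture shows the shift separately, and how it ranks against other differences between the lines. A unique outlier is much more persuasive than one among dozens.
- Identify the GFP and neo promoters by sequence. CAG or mouse PGK can advance a late region even when driving a short marker, though how widely this holds is uncertain. Human PGK rarely does unless it drives a long transcript, so also check whether the insert points into a long gene.
- Measure transgene copy number by ddPCR, and sequence G1 cells from line 3 and the parent. Around 10 million reads each should reveal a gain or loss of this size, although balanced rearrangements need junction mapping or long reads.
- If the cells are hybrid, reanalyse the existing reads by allele. A shift confined to the transgenic chromosome would strongly support a local effect. The averaged profile probably understates it, because only one homologue should carry the insert.
- To establish cause, remove the construct using Cas9 guides in unique flanking DNA, and profile two or three excised clones beside unedited subclones. Reversion would implicate the construct. If excision proves difficult, target it to the same site in parental cells.

If you only need a neutral GFP line, use one of the other three and skip this work. Otherwise, you can currently report earlier replication associated with the insertion in one line. For future constructs that must leave timing alone, use human PGK with a short, terminated transcript and check timing at the insertion site.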